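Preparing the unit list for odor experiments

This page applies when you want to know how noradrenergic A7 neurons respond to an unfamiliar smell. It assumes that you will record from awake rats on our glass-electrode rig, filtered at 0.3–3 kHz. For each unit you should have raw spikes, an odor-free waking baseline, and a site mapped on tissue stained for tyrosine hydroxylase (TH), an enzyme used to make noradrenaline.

1. Put the odor responses aside. Knowing which cells respond could influence where you draw the boundary.

2. Retain units regardless of notch or width. In rat A7, most putative noradrenergic cells lack the post-peak notch seen in the locus coeruleus, and their durations overlap those of ordinary cells. Screening on these features loses candidates or mixes classes.

3. Apply one filter to everything, average each unit's spikes and display the main peak upward. Filtering alters shape, so units must be treated alike.

4. From a consistent onset, measure D2, ending where the trace crosses baseline after the peak, and D3, ending at the following trough. Calculate D3/D2. This is the key step, because the two times scale together in ordinary spikes, while candidates have a trough later than that scaling predicts.

5. Confirm that ordinary spikes come out near 1.5. The landmarks are inferred from convention, so a mismatch means you should reexamine them and the filter.

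6. Mark units that lie among TH-positive neurons and fire regularly at around 1 Hz while the rat is awake. This supplies a reference that owes nothing to waveform.

7. Draw histograms of D3 and D3/D2 to see which distinguishes the marked units. Choose the ratio if it does better, and D3 if that does just as well. If both fail, work from histology and firing, or label cells.

8. When using the ratio, regard values over about 1.7 as long spikes. This is a working figure, so try placing the boundary in your own histogram's gap. Leave a gapless distribution undivided.

9. Where identity must be certain, fill the cell with tracer during recording and stain it for TH. That result overrides any waveform.

10. Check the location of the remaining long-spike units, because some other neurons share the shape. List those among TH-positive neurons as putative noradrenergic, noting slow, regular firing as support.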